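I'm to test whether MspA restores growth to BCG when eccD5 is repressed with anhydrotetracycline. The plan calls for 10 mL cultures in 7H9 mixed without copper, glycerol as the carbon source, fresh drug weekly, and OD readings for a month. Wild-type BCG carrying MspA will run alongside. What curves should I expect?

The obvious worry is repression fading over a month, but weekly dosing covers that.

What holds my attention is that we're making a weakened cell more permeable while withholding just one known hazard. An unselective opening admits many things, and a dose that healthy cells manage can overwhelm impaired ones.

Here the opening is MspA, and the medium still holds about 3.5 µM zinc. In M. tuberculosis, that alone inhibits a conditional eccD5 strain carrying MspA, even unrepressed, probably because it can't detoxify what enters. Wild type with the porin grows normally. So I suspect I'd see a healthy control beside a lagging test strain, and underrate the rescue.

That's unconfirmed for BCG, so I'll build in the check. I'll make the base from ingredients with neither copper nor zinc, and with no iron, albumin or Tween. Then I'll return each metal separately at its 7H9 level, comparing unrepressed porin and empty-vector strains. If the base supports too little growth, 40 mg/L ferric ammonium citrate goes back first, since the M. tuberculosis strain tolerates it.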